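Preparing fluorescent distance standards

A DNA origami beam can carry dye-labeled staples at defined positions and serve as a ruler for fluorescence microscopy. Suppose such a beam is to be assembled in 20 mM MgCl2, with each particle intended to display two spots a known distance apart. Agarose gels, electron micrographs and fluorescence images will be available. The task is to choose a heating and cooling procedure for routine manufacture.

Choose the temperatures before choosing the duration. Multicomponent origami assembles chiefly within a narrow thermal window. For a small set of designs, stretching the anneal over 2.5 days is known to leave the monomer band almost unchanged while greatly increasing multimers and aggregates. In a ruler preparation, these could appear as objects with extra spots. The effect is not established for modified origami, so treat it as something to check in the labeled beam.

Place 250 µL of mixture, at 10 nM scaffold and 100 nM staples, in a temperature-controlled fluorometer with excitation and detection at 350 nm. After denaturing at 67 °C, record for 30 minutes at each successively lower degree. The large intensity rises identify the window. Fold a new batch by heating to 67 °C for 15 minutes, traversing the window at 30–60 minutes per degree, and cooling promptly to 4 °C.

Run it beside a long-ramp sample and confirm shape by electron microscopy. Inspect labeling separately, since matching bands do not demonstrate matching staple incorporation. Manufacture with the brief program if it gives cleaner rulers with comparable yield and labeling.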